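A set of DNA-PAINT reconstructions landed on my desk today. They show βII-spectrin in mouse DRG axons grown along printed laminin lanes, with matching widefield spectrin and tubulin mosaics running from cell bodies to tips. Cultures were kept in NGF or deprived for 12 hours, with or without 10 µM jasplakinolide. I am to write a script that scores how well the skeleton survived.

My script needs two outputs, because one would confuse disorder with absence. Deprivation scrambles spectrin without shrinking its coverage, while this treatment generally retains the spacing but leaves occasional stretches empty.

I will trace axons from tubulin, then compute spectrin-covered length over traced length and, separately, autocorrelation at 190 nm minus 95 nm, with and without blank windows. I will use the far ends of the axons, short of the tips, since healthy proximal regions can look disordered. Evidence for the positional effect and the gaps is narrow, so I will check both in the NGF-fed groups.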